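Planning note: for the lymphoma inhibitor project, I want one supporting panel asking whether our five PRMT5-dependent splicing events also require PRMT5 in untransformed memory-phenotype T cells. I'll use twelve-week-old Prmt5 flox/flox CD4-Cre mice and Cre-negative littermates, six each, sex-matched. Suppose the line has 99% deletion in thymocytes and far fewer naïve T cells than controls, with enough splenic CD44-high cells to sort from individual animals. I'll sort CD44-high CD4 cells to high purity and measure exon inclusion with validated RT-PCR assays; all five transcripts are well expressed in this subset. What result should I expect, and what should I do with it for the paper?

The simple prediction is that, if these events require PRMT5 in normal T cells, exon inclusion will shift as it does with the inhibitor. Good expression, validated assays and six matched animals per group should make a substantial shift easy to see. The prediction depends, however, on the sorted cells actually lacking PRMT5.

The 99% deletion figure describes thymocytes, and strong selection lies between the thymus and the splenic CD44-high pool. The shortage of naïve cells indicates that deleted cells mature or persist poorly, and PRMT5 is important for T cell proliferation. In a lymphopenic animal, cells that can divide expand and become CD44-high as they do so. The rare cells that escaped deletion are therefore favored in exactly the gate being collected. Starting from 1%, about seven doublings would bring them level with a nondividing deleted population, even if none of that population died.

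Adequate cell numbers offer no reassurance, since escaper expansion could be supplying them. Sort purity concerns only surface phenotype, and replication would reproduce the same selection in every mouse. Near-normal splicing is thus the more likely result, whether or not the events require PRMT5. Genotyping the sorted cells would reveal the problem but would not rescue the panel, and any surviving deleted cells would themselves be a selected population.

There is consequently a high risk of a false negative, which could be misread as lymphoma selectivity, so a null result from these mice should not enter the paper as evidence of PRMT5 independence. The panel should instead use CD44-high CD4 cells sorted from Cre-negative mice and treated for a few days with the project's inhibitor or vehicle in supportive cytokines, with loss of symmetric dimethylarginine confirmed and RNA collected before viability falls.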